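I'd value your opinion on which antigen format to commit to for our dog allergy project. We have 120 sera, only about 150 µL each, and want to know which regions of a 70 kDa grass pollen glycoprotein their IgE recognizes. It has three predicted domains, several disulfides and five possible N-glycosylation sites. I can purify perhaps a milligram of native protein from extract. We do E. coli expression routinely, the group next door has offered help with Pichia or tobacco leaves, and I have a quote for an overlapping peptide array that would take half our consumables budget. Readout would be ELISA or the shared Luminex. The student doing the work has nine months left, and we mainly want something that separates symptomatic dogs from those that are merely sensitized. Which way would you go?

I'd commit to the three domains and the full-length protein from E. coli, with native protein as the benchmark, on Luminex. Dogs commonly have IgE against plant cross-reactive carbohydrate determinants (CCDs), usually of little clinical relevance, so glycan-free antigens give your best chance of separating the groups. Tobacco adds those determinants back, Pichia adds its own mannans, and the array would miss conformational epitopes.

Folding is the main risk. Use SHuffle or periplasmic expression at 16 to 20 °C, keep disulfide pairs within constructs, and check SEC behavior. Then test whether the pooled domains inhibit IgE binding to native protein in CCD-blocked serum. Any domain still misbehaving at month two should go to Pichia with its glycosylation sites mutated.

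Couple about 5 µg per million beads, and include bromelain or HRP as a CCD marker, plus a tag-only control. Optimize on pooled sera with a validated anti-canine IgE, starting around 1:10. Duplicate 50 µL wells with and without CCD blocker then use just 20 µL per dog.

Pilot the native protein now on about ten dogs per group, with and without blocker, to see how much protein-directed IgE there is. Domain recognition may not predict symptoms, so fix your analysis beforehand, reserve a third of the sera for validation, and finish assays by month seven.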